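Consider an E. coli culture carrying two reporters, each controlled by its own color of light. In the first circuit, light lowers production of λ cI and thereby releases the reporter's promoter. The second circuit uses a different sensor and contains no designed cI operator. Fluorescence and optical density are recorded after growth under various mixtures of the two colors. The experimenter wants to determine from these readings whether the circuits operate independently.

Predict the second reporter from the cI level in each condition, and test that prediction against a version lacking the inverter. The reason follows from what the cells make in each state.

Let P be the second reporter's background-corrected fluorescence per OD, with its own light held at an inducing level. As a simple model, write

P = P₀ × s(c) × b(y).

Here P₀ is undisturbed expression, c is the cI level, and y is the inverter's output. The factor s describes any suppression associated with cI, and b describes output burden. Each equals one when there is no effect and falls as the effect grows.

The inverter makes c and y move oppositely. With its output off, c is high and y is low. With its output on, the reverse holds. Dividing cancels P₀:

R = P(output on) / P(output off) = [s(low c) / s(high c)] × [b(high y) / b(low y)].

The first bracket is at least one, and the second is at most one. Thus R above one suggests suppression, R below one suggests burden, and R near one permits either independence or cancellation. Reasoning from burden alone drops the first bracket and mistakes the uninduced state for an undisturbed baseline.

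To apply this, tabulate every intermediate regulator under each light combination. Confirm that only one circuit makes cI, since two inverters would share a pool and form an AND gate. Measure both reporters across both intensities, including zero and low doses, counting pulsed light as peak intensity times the fraction of time on. Check whether strong blue light activates the red sensor, then calculate R.

Next, remove the inverter while keeping its sensor. If the light dependence of P disappears, the inverter is implicated. Removal also reverses the response and can cut output about sevenfold, so b is not held constant. Deleting only the inverter's reporter should isolate s, although that check is untested.

The model specifies neither mechanism nor magnitude. Supporting evidence is limited to one strain, and some pairings show no suppression, so measure R for each pairing.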